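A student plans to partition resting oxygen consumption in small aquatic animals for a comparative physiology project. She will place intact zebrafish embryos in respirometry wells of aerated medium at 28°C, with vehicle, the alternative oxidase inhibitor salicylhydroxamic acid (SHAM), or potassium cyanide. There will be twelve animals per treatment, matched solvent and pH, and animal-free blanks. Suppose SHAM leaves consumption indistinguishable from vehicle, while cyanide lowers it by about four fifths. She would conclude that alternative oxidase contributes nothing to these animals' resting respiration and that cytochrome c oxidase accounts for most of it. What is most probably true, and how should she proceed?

The first thing to ask is whether zebrafish have an alternative oxidase at all. Plants, fungi and many invertebrates do, but vertebrates lack the gene, so no response to SHAM is just what I would expect.

In an organism that had the enzyme, her inference would be shaky, because electrons can shift to the cytochrome pathway when the alternative one is blocked, leaving total consumption unchanged. Poor penetration of SHAM could also produce a false negative. Neither can be hiding anything here, since there is no enzyme to hide. SHAM does inhibit other enzymes, including peroxidases and tyrosinase, but that would mainly matter if she had a decrease to explain.

Then there is the cyanide result. At ordinary medium pH it is mostly hydrogen cyanide, which crosses the chorion and membranes readily, and a fall of four fifths shows that it reached its target. Matched pH deals with the alkalinity of the potassium salt, while the blanks cover sensor drift and consumption by the medium. The remaining fifth could reflect other oxygen-consuming enzymes, microbes on the embryos or incomplete inhibition, particularly as cyanide is volatile. That uncertainty affects the exact fraction, but it does not threaten a claim about most of the respiration. Twelve animals per group should be ample for an effect that large.

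I am therefore very confident that her conclusion is right: alternative oxidase contributes nothing, and cytochrome c oxidase accounts for most resting oxygen consumption. She should go ahead as planned. In the write-up, the zero is best grounded in the absence of the gene, with the SHAM result consistent with it, and the remainder can simply be called cyanide-insensitive oxygen consumption.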